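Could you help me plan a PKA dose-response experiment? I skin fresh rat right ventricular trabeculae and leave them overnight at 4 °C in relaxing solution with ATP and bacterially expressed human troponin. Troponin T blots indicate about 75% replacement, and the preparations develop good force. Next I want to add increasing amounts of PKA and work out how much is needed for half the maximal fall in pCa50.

Your curve needs an unphosphorylated starting point, which exchange is unlikely to supply. Native troponin I keeps its phosphate, and retained kinases probably phosphorylate the incoming protein, even in the cold without added cAMP. You could start near 1 mol Pi/mol, with much of the response already spent. Dephosphorylate last, since earlier treatment allows overnight rephosphorylation.

Mount each exchanged trabecula and wash three times in rigor buffer (in mM: 25 imidazole, 153 potassium propionate, 1.5 MgCl₂, 10 EGTA, 1 DTT). Wash three more times with EGTA omitted and 1 mM MnCl₂ added, then incubate in that buffer with 3,000 units/mL lambda phosphatase for one hour at room temperature. Give three ten-minute washes in relaxing solution, set sarcomere length and promptly record that trabecula's baseline before adding PKA.

The evidence is limited, so check Phos-tag blots, including a time-matched control without PKA. From band intensities, (1P + 2 × 2P)/(0P + 1P + 2P) should be below 0.1. Run standards for both species, because monophosphorylated human troponin I comigrates with unphosphorylated rat. Myosin-binding protein C also loses phosphate, so your curve may reflect several PKA targets.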